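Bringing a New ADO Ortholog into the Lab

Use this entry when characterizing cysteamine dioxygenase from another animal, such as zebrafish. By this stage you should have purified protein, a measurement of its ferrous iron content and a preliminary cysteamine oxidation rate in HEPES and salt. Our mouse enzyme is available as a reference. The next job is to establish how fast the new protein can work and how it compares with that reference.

1. Assay both proteins in 0, 40 and 55% glycerol. Buffer alone understates the mouse enzyme's capacity, since its kcat/KM climbs about sevenfold at 55%, whereas low percentages barely help. Glycerol seems to promote two-point binding of cysteamine to ferrous iron. Evidence covers only mouse ADO, so the ortholog must be tested.

2. Dispense 0, 500 or 688 µL of 80% glycerol per 1 mL reaction. Correct for glycerol in the protein stocks, or remove it beforehand, because the final content determines the rate.

3. Add 40 µL of 0.5 M HEPES (pH 8), 50 µL of 1 M NaCl and water, reserving space for protein and substrate. Omit albumin, sucrose and PEG-200, as each inhibits mouse ADO.

4. Mix well and aerate gently throughout at 25 °C, because viscous solutions replenish oxygen poorly. Add equal amounts of ferrous enzyme, followed by fresh cysteamine.

5. Determine initial hypotaurine formation, subtracting protein-free blanks. Dilute mass spectrometry samples and calibrate each condition, since glycerol changes ionization.

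6. Keep the fastest condition, but compare species only at identical glycerol content. Otherwise, a solvent effect could pass for an evolutionary difference.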